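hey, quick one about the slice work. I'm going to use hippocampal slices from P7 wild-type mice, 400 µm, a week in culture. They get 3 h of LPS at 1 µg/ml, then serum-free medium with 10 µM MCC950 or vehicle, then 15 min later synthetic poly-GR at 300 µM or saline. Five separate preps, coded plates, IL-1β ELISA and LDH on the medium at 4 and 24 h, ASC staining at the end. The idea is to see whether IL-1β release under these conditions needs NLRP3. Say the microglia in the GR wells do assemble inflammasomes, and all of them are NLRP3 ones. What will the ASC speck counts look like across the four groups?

My first thought is about what separates GR from saline besides the sequence. At 300 µM it brings a large cationic load and possibly millimolar trifluoroacetate, so it could injure the slices nonspecifically. That limits any claim that the effect is unique to GR, but both GR groups get the same load, and we're assuming every inflammasome is NLRP3. However it is triggered, MCC950 should block it upstream of ASC assembly.

Would the drug arrive in time? Fifteen minutes is short, but the slices thin over a week, MCC950 should diffuse faster than a sticky peptide, and 10 µM is well above its usual effective concentration.

I also wonder about cell loss, which wouldn't cancel, because pyroptosis should mainly affect GR plus vehicle. That could lower its count by 24 h, but specks are stable and tend to persist in tissue, so erasing the difference would take nearly complete clearance.

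So I expect few specks with saline plus vehicle, equally few with saline plus MCC950, a clear increase with GR plus vehicle, and counts at or near baseline with GR plus MCC950. I'd count per tissue area, including specks outside intact microglia. IL-1β should follow that pattern, although LDH may stay high through NLRP3-independent toxicity.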